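Put enough of anything in a tube, and its weak interactions start to count. Microscopists see this when staining plant cell walls. A salty buffer that suits one family of antibodies can leave another labelling faintly, probably by weakening its grip, and the target then looks scarce.

Protein chemists see it with CHAPS, a gentle detergent used for solubility. In buffer containing it, a protein can begin melting well below its published temperature, probably because detergent coats the exposed interior. Both times, the suspect is a plentiful ingredient that was there to help.

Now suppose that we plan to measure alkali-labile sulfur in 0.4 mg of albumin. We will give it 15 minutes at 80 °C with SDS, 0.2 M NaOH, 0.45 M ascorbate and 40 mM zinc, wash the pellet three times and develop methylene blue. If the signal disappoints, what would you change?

Look for our equivalent of the salt or the detergent. Ascorbate is the most concentrated additive, and our plan never questions it. It turns out to suppress the yield heavily in this hot NaOH, though we don't know why. Like the microscopist, we would mistake faint colour for a scarce target.

You needn't search for a better concentration, because this release requires no reductant. Take the ascorbate out altogether. Heat the protein with just 0.12 M SDS, about 40 mM zinc and alkali, choosing 0.2 M trisodium phosphate over NaOH for consistency. And give it longer: 45 minutes at 95 °C puts albumin on its plateau.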